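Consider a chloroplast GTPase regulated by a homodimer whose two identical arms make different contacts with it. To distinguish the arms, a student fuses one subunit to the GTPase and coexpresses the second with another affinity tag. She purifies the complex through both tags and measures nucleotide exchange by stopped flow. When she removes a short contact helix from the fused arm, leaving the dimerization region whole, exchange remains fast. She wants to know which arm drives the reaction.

A quick verdict that the helix is dispensable could dismiss the most important contact in the complex. Binding to the GTPase can be what keeps the assembly together. Once that contact is lost, the unfused subunit may depart, even from material that was correct on the column. It then forms wild-type homodimers, which can act on the GTPase in trans and make the mutant look healthy.

A reliable assignment starts with four constructs: wild type, two single deletions and the double deletion. The GTPase alone and unfused mixtures serve as controls. During the second affinity step, inspect early and late fractions by electrophoresis. Homodimers bear two tags and are retained longer, so a late excess of unfused subunit signals reassortment. Combine only early fractions with balanced subunits, gel-filter them cold and use them promptly. Chilling appears to limit dissociation but does not guarantee stability.

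The essential step is to measure the mass of every construct at the temperature of the assay, ideally in its buffer, by size exclusion with multiangle light scattering. Free homodimer, or assemblies of about twice the predicted mass, reveal a rearranged sample. Peak position is inadequate because flexible regions affect migration, and the stability of the wild type does not establish that of its mutants.

Next, compare nucleotide binding, release and turnover with the controls. Intact fusions can exchange faster than unfused mixtures, so a mutant that matches the unfused wild-type mixture may be working in trans. Conflicting assays are a further warning.

Finally, draw conclusions only from constructs that persist as one species of the right mass. Rates from the others, whether high or low, describe mixtures. Evidence for rescue is indirect, and its extent will vary, but titrating wild-type dimer into the double deletion tests whether it is plausible. When both single mutants hold together without trading subunits, direct comparison is valid.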